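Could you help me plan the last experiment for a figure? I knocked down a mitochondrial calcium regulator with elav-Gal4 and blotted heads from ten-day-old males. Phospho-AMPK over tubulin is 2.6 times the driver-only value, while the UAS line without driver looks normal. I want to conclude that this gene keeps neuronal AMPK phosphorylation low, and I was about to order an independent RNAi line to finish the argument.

A pattern like yours can arise in two ways. Losing the regulator may affect AMPK, or expressing a hairpin in neurons may raise the signal regardless of target, by something like two to three times. Both predict a normal undriven line, and both predict that your new line will agree.

Spend the next cross on elav-Gal4 with a luciferase hairpin instead, as close as possible to yours in background, vector, hairpin type and insertion site. Set up two or three driven hairpins against unrelated genes too. Grow them with your existing genotypes, and probe common gels for phospho-AMPK, total AMPK and tubulin.

Luciferase over driver-only tells you how large the nonspecific rise is. Check this, since it has not been widely replicated. Knockdown over luciferase is the number to test and plot, with its confidence interval. If luciferase came out at 2.0, for instance, your 2.6 would shrink to 1.3.

Should the knockdown stand well above all control hairpins, finish with an RNAi-resistant rescue, keeping the hairpin expressed and UAS copy number equal. Otherwise, call the result inconclusive.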